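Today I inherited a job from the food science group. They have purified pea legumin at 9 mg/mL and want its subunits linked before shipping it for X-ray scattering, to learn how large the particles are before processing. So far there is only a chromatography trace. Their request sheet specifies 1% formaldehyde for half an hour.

I could create large particles that way, since cell-strength formaldehyde can aggregate purified protein in just 10 minutes. Even 0.1% largely preserves scattering for only about 20 minutes, whereas 1-10 mM BS³ typically allows an hour. I'll try fresh 1 mM BS³ for 30 minutes in amine-free buffer, pH 7.4, then add Tris, pH 8, to 50 mmol/L. Few proteins underpin these limits, so I'll ship untreated legumin too. If linking raises the background-corrected intensity below q of about 0.5 nm⁻¹, I won't trust that sample's size.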